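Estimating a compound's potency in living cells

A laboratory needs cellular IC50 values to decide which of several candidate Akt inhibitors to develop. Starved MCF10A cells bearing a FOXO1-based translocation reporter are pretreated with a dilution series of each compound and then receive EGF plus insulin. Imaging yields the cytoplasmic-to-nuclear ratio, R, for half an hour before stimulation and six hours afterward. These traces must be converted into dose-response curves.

The usual approach plots peak response against concentration, but here the peak includes export that Akt inhibition cannot prevent. The reporter becomes Akt-specific only about an hour after stimulation. Even complete inhibition leaves a passing rise, so a good compound can appear only partly effective, and its fitted IC50 may be distorted.

Establish the scoring interval before fitting anything. Run vehicle, unstimulated cells and two separate reference inhibitors, such as MK2206 and ipatasertib, at their lowest fully effective doses. Divide each reference's population median change in R by that of vehicle at every time point. Choose an interval in which both quotients remain near zero. A reasonable candidate is 90 to 360 minutes, although other cells, reporters or stimuli require their own determination.

For each cell, subtract the prestimulation median from the median in this interval. Let S be the median of these scores in a well. Then calculate:

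Percent activity = 100 × (S_compound − S_unstimulated) / (S_vehicle − S_unstimulated).

Fit a sigmoidal curve against log concentration. Confirm also that vehicle traces are below the reporter's ceiling, since saturation can conceal partial inhibition.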